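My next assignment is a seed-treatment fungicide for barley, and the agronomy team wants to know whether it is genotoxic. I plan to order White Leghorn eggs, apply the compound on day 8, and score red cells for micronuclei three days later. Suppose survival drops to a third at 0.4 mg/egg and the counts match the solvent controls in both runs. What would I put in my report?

I couldn't put "negative" yet. Strong toxicity below the rough 1 mg/egg mark can accompany a false negative, as it does with benzo[a]pyrene, probably because the embryos die before the dose is high enough.

I'd run another range-finder on day 9, moving up from the day-8 limit to the largest dose that leaves 40% or more alive. Fresh eggs would then get one day-9 treatment, and I'd read coded day-11 smears against solvent controls.

Is that certain to expose a genotoxic fungicide? No. It brings out benzo[a]pyrene and potassium dichromate in this strain, at about tenfold and twofold higher doses, but even those gains await confirmation, and other genotoxins may behave differently. I can at least check that our eggs respond to benzo[a]pyrene on day 9 at ten times its day-8 limit, and calibrate if they don't.

Even so, a third day-8 run would have the same blind spot as the first two. I'll keep the report open until the day-9 retest is scored.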